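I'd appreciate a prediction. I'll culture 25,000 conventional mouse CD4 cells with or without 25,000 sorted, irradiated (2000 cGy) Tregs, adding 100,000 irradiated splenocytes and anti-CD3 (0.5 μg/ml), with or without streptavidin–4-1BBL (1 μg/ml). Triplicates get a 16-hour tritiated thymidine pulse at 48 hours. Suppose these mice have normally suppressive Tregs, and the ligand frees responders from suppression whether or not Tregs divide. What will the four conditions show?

I'll begin with which cells can incorporate thymidine between 48 and 64 hours. The splenocytes and Tregs are irradiated, and their residual DNA synthesis should be small beside that of cycling T cells. The counts will therefore come almost entirely from the conventional cells, and ligand-driven Treg expansion cannot plausibly pass for rescue.

My main question is whether 2000 cGy also disables the Tregs. Irradiated lymphocytes do die over time, and an early loss of most Treg activity would raise coculture counts without any help from the ligand. However, suppression does not require division, and much of it acts early, by limiting the responders' IL-2 production. Tregs generally retain that activity at this dose, and a 1:1 ratio leaves room for some attrition. The coculture without ligand also tests this directly, since disabled Tregs would give high counts there too.

I also wonder whether ordinary costimulation could look like release. If the ligand merely boosted proliferation while suppression persisted, both ligand conditions would rise, but the coculture would remain well below responders given ligand alone. Your four conditions distinguish that outcome, as long as each coculture is compared with its matching responder-only wells.

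I expect responders alone to give high counts, and responders with Tregs to give much lower counts, as a rough estimate 10 to 40% of that level. Responders with ligand should give counts at least as high as responders alone, and probably higher. Responders with both Tregs and ligand should also give high counts, approaching those of responders with ligand. Percentage suppression will therefore fall sharply with the ligand, and the recovered signal will reflect responder proliferation.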